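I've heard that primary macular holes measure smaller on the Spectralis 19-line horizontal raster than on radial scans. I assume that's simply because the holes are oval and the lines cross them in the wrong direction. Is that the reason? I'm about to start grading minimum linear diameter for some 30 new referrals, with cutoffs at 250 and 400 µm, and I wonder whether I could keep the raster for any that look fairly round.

The raster does read smaller, by about 50 µm on average, which regroups roughly one hole in five. Your explanation is likely, since the widest meridian is usually off horizontal, but the cause isn't settled. Widely spaced lines missing the center could also account for much of it, so a round hole qualifies only if a line passes through its middle. For your referrals, center 24 radial sections manually on each hole, pick the widest section, and measure its narrowest gap parallel to the pigment epithelium. Record each value as radial.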